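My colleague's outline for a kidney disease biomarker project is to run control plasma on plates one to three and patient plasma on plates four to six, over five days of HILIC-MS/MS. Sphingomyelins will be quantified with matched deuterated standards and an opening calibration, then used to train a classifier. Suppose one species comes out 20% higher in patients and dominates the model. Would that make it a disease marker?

That result alone would not. Sphingolipid calibration slopes can drift across days even with matched deuterated standards, and a 20% rise would produce this entire difference in the later samples. Pooling curves would preserve the false trend.

Mix patients and controls across plates, and give each plate a curve and six evenly spaced quality controls. If slopes and quality control area ratios move together, calculate each sample from the curve nearest in injection order. If both hold steady, one curve suffices. Train the classifier only on concentrations checked this way.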